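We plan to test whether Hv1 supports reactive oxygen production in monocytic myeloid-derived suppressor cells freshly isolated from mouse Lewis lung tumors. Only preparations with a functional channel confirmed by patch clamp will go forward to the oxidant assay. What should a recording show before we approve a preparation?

Requiring tail reversal could exclude good preparations, since these cells have small Hv1 currents, apparently too small for dependable tails. If pilot tails prove unreliable, run two-second ramps from −60 to +150 mV at pH 6.2 inside and 7.4 outside. Fit each sweep between −60 and −30 mV, subtract that line throughout, and read near +145 mV. Bath acidification should reversibly shrink the current and raise its threshold in step families. Finally, 200 µM ClGBI should remove about three quarters. Approve preparations showing both pH-dependent gating and block, and report selectivity as unmeasured.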